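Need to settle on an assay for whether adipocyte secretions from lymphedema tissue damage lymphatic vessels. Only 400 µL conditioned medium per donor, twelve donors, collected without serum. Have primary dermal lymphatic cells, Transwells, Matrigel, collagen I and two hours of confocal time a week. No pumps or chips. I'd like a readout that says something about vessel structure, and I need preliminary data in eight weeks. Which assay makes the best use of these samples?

I would grow lymphatic tubes in small collagen I gels, then add the conditioned medium once they have formed. That tests damage to existing vessels with very little sample. Matrigel cords mostly lack lumens and collapse on their own, while Transwells use more medium and mainly report barrier function.

Embed 2 million cells/mL in 2.5 mg/mL collagen, using 30 µL per well in half-area 96-well imaging plates. Grow for 48 hours in serum-free M199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and SCF, IL-3 and SDF-1α (40 ng/mL each). These factors alone give mostly unstable cords, so include forskolin, SB239063 and tubacin (10 µM each) and IBMX (100 µM) from the first feed to oppose regression. Pilot this alongside low-serum medium with VEGF-C (100 ng/mL), FGF-2 (40 ng/mL) and, if needed, PMA (20 to 50 ng/mL).

Wash, reduce the drugs or stimulants as far as the tubes tolerate so they don't mask injury, and add 50 µL of conditioned medium plus 50 µL of fresh medium for 24 hours, or 48 if your pilot tubes last that long. Triplicates in two independent runs use 300 µL per donor, leaving 100 µL spare. Aliquot at the first thaw.

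Include unconditioned collection medium at the same dilution, and try TNF-α at 10 to 20 ng/mL as a damage control. Get medium from unaffected adipose tissue if you possibly can, matched for tissue mass or cell number, because without it you can't attribute an effect to lymphedema.

Photograph the same fields in brightfield before and after treatment, and make the percentage of tube length retained your main readout, scored blind with donors as the replicates. Then stain for VE-cadherin, actin and nuclei. Save the confocal for lumens and junctions, where one five-minute stack per well comes to about four hours per run.

Allow three weeks for piloting without donor samples, two for the runs and three to finish imaging and analysis. If control tubes aren't stable by week three, switch to confluent monolayers in the same plates and measure VE-cadherin continuity and gap area after 24 hours. That is more dependable and still shows junction structure. Transwell dextran permeability is the better follow-up if leakiness becomes your main question.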